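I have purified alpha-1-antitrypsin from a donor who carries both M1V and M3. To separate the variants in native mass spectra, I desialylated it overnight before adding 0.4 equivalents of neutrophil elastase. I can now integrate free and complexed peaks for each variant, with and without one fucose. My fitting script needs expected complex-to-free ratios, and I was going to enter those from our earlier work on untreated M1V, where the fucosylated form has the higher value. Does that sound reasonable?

Use one expected ratio for each matching mono- and non-fucosylated pair of desialylated M1V, measured on digested material. Your earlier values would overpredict the fucosylated form's relative binding. Core fucose at Asn271 seems to work by repositioning the sialylated outer arms toward the reactive center loop. That explanation is inferred, but the advantage does vanish on desialylation, even with the fucose still attached.

To confirm this in your sample, assay untreated and digested aliquots with 0.4 equivalents of elastase in at least three independent experiments. Wherever peaks resolve, pair those differing only by one fucose (146 Da). Calculate R = complex intensity/free inhibitor intensity, then F = R(monofucosylated)/R(non-fucosylated).

Share the reference if F and its uncertainty lie within your tolerance around one. If digested M1V gives a higher F, check for overlapping adducts and residual sialic acid, whose 291 Da mimics two fucoses at 292 Da.

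Analyze M3 separately. It is only 14 Da lighter and lacks the fucose effect even when sialylated, so pooling variants would dilute the effect in your untreated control.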